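When everything collected or unaccounted for is called one thing, that thing is overestimated.

To find RNA-binding proteins, researchers fasten them to RNA with ultraviolet light and extract the complexes. Unattached protein comes along too, in greater amounts than in a separate unirradiated control, and is mistaken for bound protein.

To compare recovery drinks, researchers subtract urine from intake. Water lost in stool is then booked as kept, flattering rich milk drinks that are poorly absorbed. In both cases, the treatment itself enlarges the unwanted share.

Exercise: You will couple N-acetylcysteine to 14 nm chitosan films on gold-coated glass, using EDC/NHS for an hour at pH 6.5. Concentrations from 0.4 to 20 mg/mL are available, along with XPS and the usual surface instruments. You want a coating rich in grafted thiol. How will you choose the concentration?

Solution: The tempting score, total sulfur, also has an unwanted share that grows with treatment. Thiol bound to gold passes for grafted thiol, as free protein passes for bound and stool water for retained. Here, moreover, excess thiol apparently displaces the chitosan, so the top score may belong to a stripped film. Deducting the gold-bound part won't help, as the rest may not be on chitosan.

Begin with integrity. Eliminate concentrations giving ellipsometric thickness below a buffer-only control or a rising gold signal, both of which precede detectable gold thiolate. Eliminate any with thiolate at 162 eV too. Then choose the lowest remaining concentration at which sulfur at 164 eV flattens out.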